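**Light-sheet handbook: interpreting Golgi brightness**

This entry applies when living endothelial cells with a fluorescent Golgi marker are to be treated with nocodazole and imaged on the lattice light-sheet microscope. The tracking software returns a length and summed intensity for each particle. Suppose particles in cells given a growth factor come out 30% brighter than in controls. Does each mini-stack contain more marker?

1. Record the increase per particle. Nocodazole can leave endothelial mini-stacks paired, so particles can undercount stacks, and extra pairing alone could raise brightness.
2. Apply no standard factor, because the paired fraction is unknown and results differ across labs.
3. Plot length against intensity for both groups, since doubling of both suggests pairs. Confirm at higher resolution, because large singles can look similar.
4. If pairs are confirmed, try dividing total signal by estimated stack number, an approach whose accuracy is still untested.

Until then, conclude only that the particles are brighter.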